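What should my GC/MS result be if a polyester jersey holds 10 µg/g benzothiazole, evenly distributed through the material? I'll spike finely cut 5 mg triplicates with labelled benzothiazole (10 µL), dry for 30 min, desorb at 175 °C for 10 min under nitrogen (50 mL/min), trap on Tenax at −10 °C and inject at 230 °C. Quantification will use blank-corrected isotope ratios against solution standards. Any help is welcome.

Each 5 mg portion holds 50 ng of benzothiazole inside its fibres, while your label starts on their surfaces. The ratio can be biased wherever those two pools behave differently.

The first opportunity is drying, when label could evaporate and push your result upwards. Benzothiazole is somewhat volatile, but it boils near 230 °C and trace amounts sorb to polyester. With passive drying at room temperature in the tube, little air is exchanged, so I would expect a small loss. Warming or a gas stream would make it more significant.

The second is desorption, when native compound could stay inside and push the result downwards. Although 175 °C is well below polyester's melting point, it is about 100 °C above its glass transition, and small molecules reside in the amorphous regions that are then mobile. For a fibre radius of 5–10 µm and a rough diffusion coefficient of 10⁻⁸ cm²/s, release takes about a minute or less. Even tenfold slower diffusion would release over 95% in ten minutes, with 500 mL of nitrogen carrying it away.

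Benzothiazole is stable at these temperatures, and cold Tenax should retain it and release it at 230 °C. Any trapping, split or transfer losses affect both isotopic forms and cancel.

You should get close to 10 µg/g, or about 50 ng per portion, within ordinary analytical error. A second desorption of one portion is an easy confirmation and should show very little.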